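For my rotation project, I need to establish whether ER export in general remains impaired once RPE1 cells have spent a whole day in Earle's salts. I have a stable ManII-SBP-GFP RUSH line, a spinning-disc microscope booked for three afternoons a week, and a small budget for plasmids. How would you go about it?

RUSH arrival times include biotin uptake and unhooking, steps that every RUSH cargo shares. Spend your budget on independent assays. Alongside ManII, in fed and starved cells, time Golgi arrival of FKBP-aggregated ss-DsRed after 50 µM SLF, and follow endogenous SNAP-tagged ERGIC-53 into new peripheral sites, which requires no trigger. Expect both to be near fed rates after a day while ManII stays late, possibly through slower release or a defect of its own. Conclude that export is generally impaired only if all three slow, and otherwise keep your claim to the affected cargo or assay.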